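## A slow phase without competitor

Purified nucleotide-free Ras protein shows a slow second phase when it binds a fluorescent nucleotide in stopped flow, even without competitor. In fits, this corresponds to roughly a quarter of the protein.

A weak competitor that stays bound for seconds also produces a slow rise as it dissociates and the probe replaces it. The usual model, with only two binding reactions, can credit both effects to the competitor, which may distort its rate constants. Your best bet is to record a competitor-free trace and fit the protein's own slow step alongside the competition.

The likely reason for that step is that some protein converts slowly from a state that cannot bind nucleotide. That state is inferred from fitting, and might be partly unfolded protein or another inactive form.

## Record and check the traces

Mix 1 µM protein with 1 µM mantdGDP and 0, 0.5, 1 or 3 µM competitor at 25 °C, pH 7.5 and 2 mM MgCl₂. Use one preparation throughout, and record the control for as long as your longest competition trace.

For each preparation, fit the competitor-free trace numerically to one-step binding, which accounts for the hyperbolic tail of equimolar binding. A reproducible slow rise beyond that tail calls for the extra step, whereas flat residuals mean the usual model is still right.

## Fit them together

The following model is workable, though not shown to give more accurate constants. R is binding-competent protein, N is non-binding protein, M is probe and C is competitor.

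```
N <-> R        ka, kb
R + M <-> RM   kon,M, koff,M
R + C <-> RC   kon,C, koff,C
```

Start the protein at equilibrium, with fraction f = ka/(ka + kb) as R. Use f = 0.75 and on-rates of 5 µM⁻¹ s⁻¹ as starting guesses, and fix koff,M near 10⁻⁴ s⁻¹. Fit all traces with shared constants and signal = offset + scale × [RM]. Then Kd = koff,C/kon,C. For a tight competitor such as GDP, these traces cannot determine koff,C, so fix it at an independently measured value.

GDP is a useful second control. It lowers the plateau and barely dissociates, so any remaining slow phase is not replacement. If dropping the conversion step changes your competitor's fitted off-rate, first try measuring that rate by displacing prebound competitor with saturating probe.

## How far it holds

This behaviour is known for enzymatically prepared nucleotide-free KRas with mantdGDP under the conditions above. Check before assuming it is present or absent with other isoforms, probes or preparation methods.

By default, run a competitor-free trace in every series, include any slow step it shows in the global fit, and fit the fraction for your own preparation.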